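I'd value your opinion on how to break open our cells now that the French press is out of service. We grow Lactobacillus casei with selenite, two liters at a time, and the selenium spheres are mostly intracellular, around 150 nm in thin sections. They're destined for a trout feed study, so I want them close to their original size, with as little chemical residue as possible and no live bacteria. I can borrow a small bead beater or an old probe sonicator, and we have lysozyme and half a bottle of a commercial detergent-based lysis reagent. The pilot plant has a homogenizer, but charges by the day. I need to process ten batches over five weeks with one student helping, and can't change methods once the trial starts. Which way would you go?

I'd pay for the homogenizer. It is closest to your French press, adds no chemicals and handles ten batches reproducibly, generally leaving 150 nm spheres intact. To limit the cost, stockpile washed cell pellets and process them in one or two days, ideally pooling everything into one lot. First check on a pilot batch that freezing the pellets doesn't change particle size.

- Resuspend at about 10% wet weight. L. casei is tough, so pretreat with 1 to 2 mg/mL lysozyme for an hour at 37 °C if pressure alone is insufficient.
- Start with three to five passes at 1,000 to 1,500 bar, cooling between passes. Confirm the machine's pressure rating, minimum volume and acceptance of selenium before booking.
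- Wash the particles three times, check size by DLS or TEM, and dose by measured selenium.
- Validate a separate kill step by plating on MRS, because disruption always leaves survivors. Irradiation is best if available. Otherwise, test pasteurization, checking for particle growth or darkening.

If batches must be processed fresh and daily fees are prohibitive, use lysozyme followed by pulsed sonication on ice, although an old tip can shed titanium. Wash out lysozyme well, since it could affect trout immune readouts. I'd skip the bead beater for its low capacity and the detergent for its residues. Even a mild detergent like Triton X-100 can also clump bacterial selenium particles. Detergent effects vary, so if you do try the reagent, first compare size with and without it.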